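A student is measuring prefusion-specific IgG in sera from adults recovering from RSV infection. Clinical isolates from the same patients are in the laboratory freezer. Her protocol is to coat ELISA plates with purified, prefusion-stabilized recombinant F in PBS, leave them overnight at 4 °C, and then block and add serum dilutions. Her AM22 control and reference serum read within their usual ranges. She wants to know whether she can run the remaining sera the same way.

Many RSV clinical isolates are less stable at 4 °C than at 20 °C, and their unfixed virions can lose prefusion F in the refrigerator while total F stays normal.

**1. When would overnight refrigeration be a concern?**

It would matter if the wells held unfixed virions of an isolate with unknown cold tolerance, because lost epitopes could make prefusion-specific titers read low. She would then coat for one to two hours at 20 °C, use the plate immediately, and include antibody controls for both prefusion and total F.

**2. Does that concern apply to her plates?**

It does not. Her antigen is stabilized recombinant protein, and the patients' isolates never enter the wells. The cold sensitivity of virions gives her no reason to change how she handles this protein or her sera.

**3. How should she proceed?**

She should keep coating overnight at 4 °C, run the remaining sera with her usual blanks, AM22 control and reference serum, and interpret the titers as she normally would.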